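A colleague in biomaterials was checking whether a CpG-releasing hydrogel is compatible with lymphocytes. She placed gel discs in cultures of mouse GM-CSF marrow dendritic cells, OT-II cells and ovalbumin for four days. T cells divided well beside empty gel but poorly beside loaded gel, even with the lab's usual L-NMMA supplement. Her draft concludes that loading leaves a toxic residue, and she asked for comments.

That conclusion is premature. CpG makes these dendritic cells release prostaglandin E2 as well as nitric oxide, so L-NMMA alone should rescue little. Compare empty gel, loaded gel and soluble CpG under solvent, 40 μM L-NMMA, 10 μM indomethacin and both, normalising to each arm's antigen-only wells. Recovery with both would implicate these mediators. It would not identify the best formulation, so also report uninhibited suppression, nitrite and prostaglandin E2. Lower values may predict better expansion, but support is slim, so check in mice around day eleven.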